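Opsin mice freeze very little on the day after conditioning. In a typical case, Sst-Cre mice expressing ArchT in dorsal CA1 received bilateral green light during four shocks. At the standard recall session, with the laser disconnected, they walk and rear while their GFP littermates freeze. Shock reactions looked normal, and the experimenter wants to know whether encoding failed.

The memory may be intact but dependent on the silenced state, which a session without the laser never recreates. Restore that state before reporting an encoding deficit.

Reconnect the fibers and keep the conditioning wavelength and power. Without shocks, record an OFF-ON-OFF sequence lasting two, three, and two minutes. Do this in both the shock chamber and a clearly different chamber, balancing which comes first. Somatostatin silencing can bring out freezing even in the different chamber, whereas low-frequency cortical stimulation, on thin evidence, works only in the original. Outcomes differ among labs, so check both on your rig. In future cohorts, put these sessions before standard recall or balance that order too.

Calculate ON minus first OFF percent freezing for each mouse and chamber, and compare with GFP littermates. Add ArchT mice shocked without light, since a rise in them would suggest a direct behavioral effect.

A reversible rise that requires pairing, in either chamber, shows that fear was encoded. Uniformly poor recall with verified silencing is compatible with impaired encoding or consolidation but is not proof.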